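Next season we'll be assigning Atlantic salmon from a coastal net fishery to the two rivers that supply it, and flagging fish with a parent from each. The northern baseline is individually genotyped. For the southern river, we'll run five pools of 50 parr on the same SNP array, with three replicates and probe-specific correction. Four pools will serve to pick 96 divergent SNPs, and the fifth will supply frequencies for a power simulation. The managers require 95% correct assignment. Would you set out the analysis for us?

Use the pools to find your markers, but expect them to overstate how different the rivers are. Pooling one salmon population raises array-based Fst by roughly 15% across the genome and 6% at markers chosen for divergence. Replicates and probe correction do not remove this, and your fifth pool will carry it too. Your simulation may therefore promise more than the panel delivers.

1. Measure the gap first. Genotype the parr from one or two pools individually at the 96 SNPs. Calculate Fst against the northern baseline from those genotypes and from the matching pools. If the pooled value is no higher, skip steps 2 to 4. If it is higher, record the difference and continue. Continue also if retyping is impossible.

2. Replace southern frequencies of 0 with 0.025 and of 1 with 0.975. If you have the paired data, let the real frequencies of alleles that read as absent guide those limits. Leave the northern baseline untouched.

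3. For every southern frequency f, draw from Beta(kf, k(1 − f)) with k = 200. Keep the first draw that is closer than f to the northern frequency.

4. Simulate both rivers and confirm that panel Fst has fallen. Aim for at least your recorded difference, or about 7% if you have none, and lower k if you need more. This gives a more cautious scenario, although it has not been shown to forecast real accuracy better.

5. Simulate pure and mixed-parentage fish from the original frequencies and from any adjusted ones, and score their assignment.

6. Whatever step 1 shows, deal separately with the optimism that comes from picking the best markers. Repeat the simulation with tributary populations from each river that contributed nothing to SNP selection.

Accept the panel if every simulation reaches 95%. If it gets there only on unadjusted frequencies, genotype the southern parr individually and reassess it before assigning any catch.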